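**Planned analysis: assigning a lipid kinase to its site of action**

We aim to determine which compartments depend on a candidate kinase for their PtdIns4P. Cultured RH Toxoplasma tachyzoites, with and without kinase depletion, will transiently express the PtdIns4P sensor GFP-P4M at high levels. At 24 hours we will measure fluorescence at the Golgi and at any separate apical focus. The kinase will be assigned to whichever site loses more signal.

We will base the assignment only on weakly expressing parasites with normally distributed secretory cargo. Strong P4M expression in cultured RH tachyzoites often induces an apical focus, made of undersized vesicles loaded with dense granule proteins. Measuring every cell could therefore place the kinase at a compartment created by the sensor.

One extra dish per condition will be stained for the granule protein GRA3 at 24 hours. We will score clusters in about 50 bright, 50 dim and 50 untransfected parasite vacuoles. Scoring will use the GRA3 channel, because it reveals clusters whether or not sensor is present. The expected background without depletion is one or two percent. Depletion could itself affect cargo, so each condition will have its own untransfected reference.

Lacking an established brightness threshold, we will choose a single range in which cargo matches the reference in both conditions. The marker TgSORTLR will identify the Golgi. If clustering climbs with brightness, the large focus will be excluded as induced. If the dim cells are too faint to measure, we will substitute the weaker PtdIns4P binder GOLPH3 and repeat the scoring.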